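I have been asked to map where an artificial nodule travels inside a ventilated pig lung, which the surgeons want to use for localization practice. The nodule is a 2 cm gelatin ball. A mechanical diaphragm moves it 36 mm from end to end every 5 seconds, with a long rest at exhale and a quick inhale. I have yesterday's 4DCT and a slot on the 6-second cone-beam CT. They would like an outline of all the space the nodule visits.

The long exhale rest matters here, because the travel is nearly twice the nodule's diameter. Few projections will catch the inhale positions, which will reconstruct as faint smears. Simply outlining what I see would give me little more than the resting ball.

With d = 2 cm and amplitude A = 1.8 cm, half the travel, the static volume is V = πd³/6 = 4.2 cc. The swept volume is V + πd²A/2 = 15.5 cc. At this size, a fast scan should hold the whole envelope up to 10 mm amplitude, but by 15 mm it drops abruptly to about 1.2V. I therefore expect roughly 5 cc, a third of what the surgeons need.

I will take their outline from the 4DCT maximum intensity projection. To check the fast scan, I will threshold at −600 HU, remove artifacts in a fixed lung window, and register on the stationary container. My estimate rests on limited phantom evidence and may not transfer to real lung, so I will also request a 60-second scan, which should restore the missing path.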